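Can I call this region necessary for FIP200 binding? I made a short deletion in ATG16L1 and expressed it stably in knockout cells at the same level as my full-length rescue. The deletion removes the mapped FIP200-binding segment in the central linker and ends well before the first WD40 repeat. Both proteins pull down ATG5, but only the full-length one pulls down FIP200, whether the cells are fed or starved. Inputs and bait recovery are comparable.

Best answer: Yes. I would hesitate if you had cut out a WD40 repeat. That breaks the propeller, virtually stops canonical LC3 lipidation and can block FIP200 binding at an untouched site. Dropping the entire domain hurts less, although one stimulated endpoint may conceal hours of delay and poor basal turnover. Reports vary, so test those effects yourself if you make such mutants.

Your deletion leaves all seven repeats and removes the binding segment itself. Quantify FIP200 relative to recovered ATG16L1 across replicates, and report that the segment is required for the association.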